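In the corticospinal tract of healthy adults, two diffusion MRI estimates of axon radius from the same two high-b shells disagree systematically. The spherical-mean radius is typically about 10% larger than the spherical-variance radius, although each repeats between scans within about 5%. Their profiles along the tract also barely agree. They should match if the single-cylinder axon model holds. Computing just one and trusting its repeatability hides the mismatch, so you risk reading model error as axon size.

**What causes the gap?**

Plausible diffusivity values do not close it. The likely explanation is high-b signal that the model leaves out. Glial processes are one possible source, but this is unproven in tissue. Irregular axons or residual extracellular signal could also be responsible.

**Doesn't spherical variance cancel glial signal?**

In simulations with straight axons and no water exchange, it does so only in part. Somas and microglia mainly disturb the spherical-mean radius. However, simulated astrocytes and oligodendrocytes inflate both radii, usually the spherical-mean one more. For astrocytes, the processes drive this rise. Spherical variance is also more prone to noise bias, so do not assume it is correct.

**How should I compute the radii?**

By default, compute both in a coherent tract with high signal-to-noise ratio. A workable recipe uses b = 6 and 30 ms/µm² with 120 and 240 directions and pulse timing Δ/δ = 30/15 ms. Fit order-six spherical harmonics with a Rician noise model. Average the zeroth-order (mean) and second-order (variance) coefficient norms within tract segments. Estimate intracellular parallel diffusivity from shells at b ≤ 6 ms/µm², then calculate both closed-form radii with intrinsic diffusivity D₀ = 2.5 µm²/ms. Compare the radii with paired tests and Lin's concordance. This exposes disagreement without correcting it.

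**Could my pipeline create the gap?**

Run cylinder-only synthetic signals with your protocol and noise level through it, and recompute your real radii across plausible parallel diffusivities (about 2.0–2.6 µm²/ms in healthy adults). If the known radius is missed or a plausible diffusivity closes the gap, improve the acquisition or fit first. Otherwise, the model is likely at fault.

**Where does this apply?**

The gap occurs in segment-averaged data on at least one 3T scanner with 300 mT/m gradients, and reportedly extends to other tracts. Some corticospinal segments show essentially none. With patients or other protocols, make the same comparison. Avoid comparing single voxels, where noise can create gaps, or fibre crossings, where spherical variance collapses.

**What should I report?**

Agreement lets you proceed but does not prove purely axonal signal. If the gap persists, report both values as effective MR radii, without attributing them solely to axons or blaming glia.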